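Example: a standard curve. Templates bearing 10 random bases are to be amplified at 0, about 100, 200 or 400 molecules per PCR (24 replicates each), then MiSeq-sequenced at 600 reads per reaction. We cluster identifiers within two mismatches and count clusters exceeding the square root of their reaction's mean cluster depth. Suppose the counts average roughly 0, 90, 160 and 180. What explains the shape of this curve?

Could 600 reads be too few? They provide only about 6, 3 and 1.5 reads per molecule at the three nonzero inputs. The square-root cutoffs then require three, two and two reads, respectively. Assuming roughly Poisson sampling, about 94%, 80% and 44% of molecules pass, giving 94, 160 and 177 counts, close to those observed. Chance merging of identifiers is too rare to explain this loss, and sequencing errors are mostly absorbed by clustering. Resequencing at roughly 10,000 reads per reaction should restore a nearly straight line. The curve flattens because sequencing is too shallow: real molecules increasingly go unread, or are read once and discarded.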